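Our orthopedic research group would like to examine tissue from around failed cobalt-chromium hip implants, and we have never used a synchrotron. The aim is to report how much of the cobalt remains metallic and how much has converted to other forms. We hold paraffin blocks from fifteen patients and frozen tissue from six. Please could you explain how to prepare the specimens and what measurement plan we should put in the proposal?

Use bulk cobalt K-edge X-ray absorption spectroscopy (XANES) on the six frozen specimens. Reserve the blocks for particle mapping, because processing leaches soluble cobalt and inflates the metallic fraction.

1. Grind several pieces per patient under liquid nitrogen with metal-free tools, keeping some tissue intact. Ship frozen in Kapton-sealed holders.
2. Request cryogenic fluorescence measurements at the cobalt (7,709 eV) and chromium (5,989 eV) edges, repeating scans to check for damage.
3. Fit against implant alloy, cobalt phosphate, oxide and protein-bound references. Expect uncertainties of 5 to 10 percentage points, and measure total cobalt by ICP-MS.
4. Map 5 to 10 µm paraffin sections on Ultralene, with adjacent histology. Report any microbeam spectra as local results. Spots that give clean spectra, even between particles, tend to be cobalt-rich and may not represent the dilute cobalt that bulk measurements include.

Request about three days, and contact the beamline scientist early about human tissue approval and spectral distortion from large alloy particles.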